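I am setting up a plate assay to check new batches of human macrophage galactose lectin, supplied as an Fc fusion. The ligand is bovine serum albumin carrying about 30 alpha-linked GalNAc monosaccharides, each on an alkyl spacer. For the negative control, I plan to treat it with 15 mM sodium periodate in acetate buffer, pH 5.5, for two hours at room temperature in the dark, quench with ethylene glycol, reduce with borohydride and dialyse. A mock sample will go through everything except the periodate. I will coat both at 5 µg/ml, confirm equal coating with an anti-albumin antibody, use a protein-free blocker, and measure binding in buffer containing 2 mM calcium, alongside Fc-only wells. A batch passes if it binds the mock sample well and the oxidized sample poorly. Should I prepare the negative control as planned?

Periodate needs neighbouring free hydroxyls, so the first thing to settle is whether your sugar offers them where it matters. In an alpha-linked GalNAc, carbon 1 is occupied by the spacer and carbon 2 carries the acetamido group, but the hydroxyls on carbons 3 and 4 are free and cis to each other. Periodate cleaves the bond between those carbons. These are also the two hydroxyls that the lectin uses to coordinate its calcium, so the reaction destroys the feature it recognizes. Because your ligands are monosaccharides, there is no substituent protecting that pair and no inner sugar left to bind.

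Will the reaction go far enough? With about 30 sugars per albumin, a substantial surviving fraction could still hold a dimeric Fc fusion. However, 15 mM periodate for two hours at room temperature is much stronger than the brief, cold treatment used to oxidize sialic acids selectively, and should cleave an exposed cis diol extensively. Borohydride then reduces the aldehydes that might otherwise attach the lectin covalently, without restoring the ring, and dialysis removes the small reaction products.

Periodate can also oxidize some amino acids in albumin, which could change how well it coats and mimic a loss of recognition. Your anti-albumin check addresses that, while the mock accounts for the other handling steps. The protein-free blocker avoids introducing competing glycoproteins, the calcium supports binding, and the Fc-only wells reveal sticking through the tag. It also helps that incomplete oxidation would leave a visibly high signal in the control wells. It could not make an inactive batch pass, because that batch would still fail to bind the mock.

I see nothing here that warrants another reagent or step. I would confidently expect active lectin to bind the mock well and the oxidized sample at or near background, so prepare the negative control as planned.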